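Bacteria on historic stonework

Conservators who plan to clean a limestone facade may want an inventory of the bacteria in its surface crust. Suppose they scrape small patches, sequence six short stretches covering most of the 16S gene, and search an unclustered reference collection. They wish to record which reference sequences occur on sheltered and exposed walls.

References that agree at every base read are indistinguishable. Combining six regions makes such groups much smaller, but expect a minority of entries to be unique: about 40% for one such panel in unclustered Greengenes. Best-hit lists conceal these ties.

Before sampling, amplify your database in silico with your primers, retain only the bases read, and count entries whose combined signature is unshared. Set the inventory's resolution from that count. Fit abundances across regions together, and record each wall's groups with their effective number of candidates, the exponential of Shannon entropy.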